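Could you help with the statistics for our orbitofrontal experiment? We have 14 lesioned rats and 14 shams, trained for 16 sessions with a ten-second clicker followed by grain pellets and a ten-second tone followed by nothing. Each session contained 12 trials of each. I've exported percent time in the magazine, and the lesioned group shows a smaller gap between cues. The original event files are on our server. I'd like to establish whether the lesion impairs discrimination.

Go back to the event files first. Your lesioned rats might discriminate through brief checks or faster arrival, which percent time could misrepresent as impairment.

Extract entry count, percent time and ten seconds minus first-entry latency for every trial. Give empty trials zeros, and apply one latency rule whenever a rat starts inside.

Each rat then has a table of 384 rows and three columns. Z-score the columns over that whole table, never by cue or session. Fit a separate principal component analysis to each table, leaving labels out, so every animal gets weights suited to its behavior. Flip the first component if necessary so positive means approach.

Run a mixed ANOVA on its cue-by-session means, examining lesion × cue and lesion × cue × session. Repeat and report this for all three raw measures.

A deficit that survives in the component better supports impaired discrimination, while one confined to raw measures suggests changed response style. Validation with lesions is slight and false-positive rates are unknown, so examine individual loadings and curves before claiming either.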